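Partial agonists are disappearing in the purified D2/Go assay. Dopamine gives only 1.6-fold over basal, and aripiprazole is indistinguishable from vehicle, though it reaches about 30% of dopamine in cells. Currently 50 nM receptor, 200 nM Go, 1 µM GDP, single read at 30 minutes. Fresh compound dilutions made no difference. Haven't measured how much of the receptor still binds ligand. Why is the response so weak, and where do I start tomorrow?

My best bet is that basal exchange is swamping the response. Go releases GDP readily on its own, so with only 1 µM GDP and a 30 minute read, basal may be catching up with a stimulated signal that has plateaued. At this window, 30% of dopamine is only 1.18-fold, which is easily lost in noise.

Tomorrow I'll try 1, 10, 30 and 100 µM GDP, reading at 2, 5, 10, 20 and 30 minutes. I'll compare Go alone with receptor plus vehicle, 100 µM dopamine or 10 µM haloperidol. Then I'll test 1 µM aripiprazole in the best two conditions, since too much GDP can suppress partial agonists too.

If Go alone accounts for most of the basal signal, I'll use more GDP, read earlier and try 50 to 100 nM Go. If receptor raises basal and haloperidol reverses it, that's constitutive activity, and 100 mM NaCl should help if it isn't already there.

If dopamine stays weak throughout, the next suspect is mostly inactive receptor. I'll measure tritiated spiperone binding against total protein and, if it's low, make a fresh prep in LMNG/CHS. If binding is good, detergent is probably limiting coupling, so I'll confirm that Gβγ is at least equimolar and move to nanodiscs. I want at least threefold with dopamine before ranking partial agonists.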